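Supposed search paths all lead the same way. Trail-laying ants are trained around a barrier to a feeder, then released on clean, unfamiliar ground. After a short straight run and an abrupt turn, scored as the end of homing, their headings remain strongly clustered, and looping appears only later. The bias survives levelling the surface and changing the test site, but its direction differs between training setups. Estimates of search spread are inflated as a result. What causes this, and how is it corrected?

Most likely the ants are still homing after the turn, replaying the second leg of the route they learned around the barrier. That would explain why the direction depends on the training setup and why looping starts later. Scoring this leg as search inflates the spread. Veromessor pergandei can switch legs without pheromone or familiar views, probably by path integration, but this needs checking in your ants.

Overlay the test paths on each training route, and compare the headings before and after the turn with the bearings of the homeward legs. Judge by bearing rather than distance, because the turn can come halfway to the bend or even sooner. Then confirm with a mirrored barrier and a straight, unobstructed route, using about 20 ants each.

- If the turn mirrors with the barrier, matches the next leg's bearing and vanishes after straight training, it is a learned detour, and both legs should count as homing.
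- If the second leg aims at the fictive nest even when the trained leg doesn't, path integration is correcting for the detour. This also counts as homing. Calculate the nest bearing from each ant's own turning point, since turning early changes it.
- If the drift persists after straight training, the search itself may be biased. Report spread along and across the drift separately.

You can probably rescue the existing tracks by redefining search onset as the start of sustained looping, for example the first loop that crosses the ant's own path. Apply one rule blind to setup, then measure spread around each ant's own search centre over a fixed path length, and check that the headings are no longer clustered. If too little search remains, repeat with straight training and longer recordings.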